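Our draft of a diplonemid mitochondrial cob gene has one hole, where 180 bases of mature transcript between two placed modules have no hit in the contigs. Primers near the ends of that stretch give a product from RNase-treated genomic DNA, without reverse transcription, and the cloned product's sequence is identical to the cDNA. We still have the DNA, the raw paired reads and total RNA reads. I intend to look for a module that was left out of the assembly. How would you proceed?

Diplonemid mitochondrial transcripts can differ so densely from their templates, through A-to-I and C-to-U editing, that aligners drop the ends of ordinary modules. When that is possible, the neighbours should be extended into their flanks with those substitutions allowed. Your genomic PCR product, however, already has the transcript's sequence. Editing cannot be what hid this stretch, because an ordinary search would have found it had it been in the contigs. Go ahead and recover the missing DNA.

1. Search both strands of the raw DNA reads with the 180 bases, using standard nucleotide settings. Include any contigs discarded by length or coverage filters, since a scarce chromosome is easily lost that way.

2. Collect the matching reads and their mates, and assemble them locally. Work outwards until you reach the sequence shared among the mitochondrial chromosomes. Those repeats may prevent short reads from resolving the whole circle, but the unique region is enough to place a module.

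3. If the library has too few matching reads, design outward-facing primers within the stretch and run long-range PCR on your DNA. A circular template should yield the rest of the chromosome, which you can then sequence.

4. Align the mature transcript to the recovered sequence with your usual aligner. Check that the new match and its two neighbours account for the transcript continuously, and flag any junction base that could come from either side.

5. Remap the DNA reads to check the assembly. Then look among the total RNA reads for precursors joining the stretch to its own unprocessed flanks, and for spliced reads crossing both mature junctions.

6. Once the locus and boundaries are supported, add the module and renumber those downstream. Until then, list the stretch as present in genomic DNA but not yet assigned to a chromosome.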